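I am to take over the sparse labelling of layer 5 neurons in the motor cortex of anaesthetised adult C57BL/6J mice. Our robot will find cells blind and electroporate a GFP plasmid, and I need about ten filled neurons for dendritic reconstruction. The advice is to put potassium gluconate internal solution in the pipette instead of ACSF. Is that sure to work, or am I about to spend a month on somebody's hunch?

It works in this preparation, though not at every contact. In mouse motor cortex, pipettes holding ACSF or saline detect neurons but fail to label them, whereas internal solution gives labelled cells. With ordinary patch pipettes and untuned pulses, I should expect roughly one per six penetrations. A few blank sites will therefore be normal.

The uncertain part is the reason. Mouse neurons may cope poorly with disturbed ion gradients while their membranes are permeable, but conductivity, buffering or nucleotides could matter instead. The full recipe covers all of these, so I won't trim it.

I need 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. The plasmid goes in at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, followed by filtration at 0.2 µm.

I see no need for an ACSF comparison. I will make the complete solution, budget about sixty penetrations for my ten cells, and perfuse each mouse 4–7 days after its session.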